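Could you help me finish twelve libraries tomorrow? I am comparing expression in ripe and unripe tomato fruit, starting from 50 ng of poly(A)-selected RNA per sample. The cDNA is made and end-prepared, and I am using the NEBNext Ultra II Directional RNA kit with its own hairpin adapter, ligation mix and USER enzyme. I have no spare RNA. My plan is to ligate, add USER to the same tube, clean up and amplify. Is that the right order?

Yes, keep that order. Purifying before digestion matters when a hairpin has been ligated to single-stranded cDNA with T4 DNA ligase and PEG and the reaction has been heat-inactivated. Thermolabile USER II opens only about a tenth of the product in that mixture. You are using a kit validated for direct USER addition, with double-stranded cDNA and no heat inactivation between ligation and digestion. An extra column would only cost you material.

Confirm the volumes against your manual's version, and proceed as follows.

1. Dilute the adapter in cold Adaptor Dilution Buffer as specified for your input.
2. To each 60 µL end-prepared sample, add 2.5 µL of diluted adapter, 1 µL of Ligation Enhancer and 30 µL of Ligation Master Mix. Pipette thoroughly, because the mix is viscous.
3. Incubate at 20°C for 15 minutes with the heated lid off.
4. Add 3 µL of the supplied USER enzyme directly. Mix and incubate at 37°C for 15 minutes, with the lid at 45°C or above.
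5. Add 87 µL of purification beads, allow binding, and separate on a magnet. Wash twice with fresh 80% ethanol and air-dry briefly.
6. Elute in 17 µL of 0.1× TE and transfer 15 µL to a new tube.
7. Add 25 µL of the kit's Q5 master mix and 10 µL of indexing primers in total, giving each sample its own index combination.
8. Heat at 98°C for 30 seconds. Cycle between 98°C for 10 seconds and 65°C for 75 seconds, using the manual's cycle number for purified mRNA at your input. Finish at 65°C for 5 minutes.
9. Purify with 45 µL of beads, wash as before, and elute in 23 µL of 0.1× TE.
10. Check fragment sizes, repeat the bead cleanup if adapter dimer is prominent, then quantify and pool the libraries.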